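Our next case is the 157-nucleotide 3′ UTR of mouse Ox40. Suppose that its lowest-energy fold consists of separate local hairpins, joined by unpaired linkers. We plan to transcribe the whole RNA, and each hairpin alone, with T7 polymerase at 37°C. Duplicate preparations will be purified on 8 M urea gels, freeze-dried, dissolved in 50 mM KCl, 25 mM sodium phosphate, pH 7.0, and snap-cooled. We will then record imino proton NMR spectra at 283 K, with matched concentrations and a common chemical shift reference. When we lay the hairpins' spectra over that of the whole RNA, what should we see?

Imino shifts depend mainly on base pairing and neighbouring stacking, so an independent hairpin should give nearly the same signals alone as within a longer RNA. Unpaired linkers contribute little because their imino protons exchange rapidly with water.

Urea purification erases the transcriptional fold, and snap-cooling could trap another. To spoil the comparison, however, a substantial fraction would have to adopt different pairings. Local hairpins form fastest and are here also the most stable arrangement, so kinetics and thermodynamics favour the same fold. Freeze-drying and high concentrations could encourage hairpin dimers, but heating and snap-cooling in modest salt without magnesium favour monomers. Finally, any extra starting guanosines or untemplated 3′ nucleotides from T7 transcription should mainly perturb the ends of stems.

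The hairpin spectra should therefore add up to approximately the spectrum of the whole RNA, with matching Watson–Crick signals at roughly 12–15 ppm and any G·U signals at roughly 10–12 ppm. The whole RNA will show broader, more overlapped lines because it tumbles more slowly, and a few terminal base pairs may shift or differ in intensity. That agreement would support a structure made of independently folded hairpins.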